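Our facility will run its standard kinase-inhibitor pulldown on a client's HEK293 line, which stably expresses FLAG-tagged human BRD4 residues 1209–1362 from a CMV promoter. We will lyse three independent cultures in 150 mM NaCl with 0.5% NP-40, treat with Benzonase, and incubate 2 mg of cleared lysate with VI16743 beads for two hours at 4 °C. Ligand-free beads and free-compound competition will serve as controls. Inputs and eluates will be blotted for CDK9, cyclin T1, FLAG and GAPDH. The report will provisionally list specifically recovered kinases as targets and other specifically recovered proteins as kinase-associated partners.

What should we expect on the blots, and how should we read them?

I would expect CDK9 and cyclin T1 in the VI16743 eluates, probably accompanied by FLAG, with all three much reduced by free compound and scarce on ligand-free beads. GAPDH should be essentially confined to the inputs. CDK9 may show both its 42 and 55 kDa forms, and the fragment should run near 20 kDa.

The FLAG prediction follows from the construct. Residues 1209–1362 contain the region of BRD4 that binds P-TEFb, the CDK9–cyclin T1 complex, and that interaction should reasonably survive this salt and detergent. Competition alone cannot distinguish a passenger from a direct binder, which would matter for full-length BRD4 because some kinase inhibitors occupy its bromodomains. This fragment lacks both bromodomains, however, so recovery through CDK9 is much the likelier route. Bridging by chromatin is also unlikely without those domains and after Benzonase.

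Benzonase may digest 7SK RNA and release P-TEFb from its inhibitory complex, allowing more fragment to bind in the tube. The overexpressed fragment may itself draw P-TEFb away from its usual partners. Either effect would distort an estimate of complex abundance in living cells, but your report makes no such claim. Likewise, if the fragment greatly exceeds P-TEFb, most will remain in the flow-through, so a small recovered fraction would still fit a real association. An absent FLAG band would not rule one out, since the fragment could dissociate during washing.

Run the pulldown as planned. If recovery exceeds the bead control and is competed across the three cultures, list CDK9 provisionally as a target, and cyclin T1 and FLAG-BRD4(1209–1362) as kinase-associated partners.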